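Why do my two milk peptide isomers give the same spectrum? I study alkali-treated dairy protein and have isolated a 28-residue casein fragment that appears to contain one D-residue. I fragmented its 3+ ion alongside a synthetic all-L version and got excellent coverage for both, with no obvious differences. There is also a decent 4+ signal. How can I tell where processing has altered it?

Try 4+. The lower charge can hide the site despite excellent coverage, however attractive its reduced proton mobility sounds. Casein peptides need their own validation, so first check both charges with a synthetic central epimer.

Using the charge that works, collect replicate higher-energy collisional dissociation spectra near 20% normalised energy. Divide intensities by the total matched b and y signal, then subtract the all-L values. The strongest significant y²⁺ gain, at y(n), suggests residue 28 − n or the preceding one, within a roughly three-residue window. Sites near the ends may show nothing.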